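Dear colleague,

Preparing a sample does not stop its chemistry. Water extracts of dried blood can gain the metabolite NAD+ even in a freezer, probably because enzymes remain at work. Analysts must measure promptly or add acetonitrile before putting the extracts away.

No enzyme is needed for such drift. A pure protein can slowly trade between single and paired forms in the refrigerator, spoiling a fraction for crystal growth. In both cases, the tube you retrieve differs from the one you stored. That brings me to your first project.

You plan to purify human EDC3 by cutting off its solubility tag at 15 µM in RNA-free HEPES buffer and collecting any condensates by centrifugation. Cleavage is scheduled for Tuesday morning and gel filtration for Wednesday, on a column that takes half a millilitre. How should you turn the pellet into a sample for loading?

There is a day in which densely packed material is free to reorganise, and that generally leaves less of the starting state. Your pellet may be the drifting fraction, growing harder to dissolve and costing you protein at clarification.

For the human protein this is only a suspicion. Yeast Edc3 and Pat1, however, condense below 1 µM and withstand salt and glycerol. They yield to arginine, needing less at one hour than at one day, probably because the condensates mature.

Test small pellets at both ages with 0 to 750 mM pH-adjusted arginine, alongside high salt and glycerol. Compare spun and unspun samples on a gel. If ageing matters, the older pellets should need more additive. Dissolve the real pellet straight away in the mildest condition that works, and include that additive in the column buffer.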